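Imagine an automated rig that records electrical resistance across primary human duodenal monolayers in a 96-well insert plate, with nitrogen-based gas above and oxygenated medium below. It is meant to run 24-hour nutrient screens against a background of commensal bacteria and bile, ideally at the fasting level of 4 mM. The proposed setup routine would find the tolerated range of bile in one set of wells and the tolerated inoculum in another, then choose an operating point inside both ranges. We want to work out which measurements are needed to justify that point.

Let H(c, n) stand for the health of a monolayer at bile concentration c and inoculum n, under the rig's oxygen conditions. The screen requires only that H(c, n) match H(0, 0) at the operating point.

The proposed routine measures H(c, 0) and H(0, n). To reject a point on that evidence, we must assume that an ingredient which is harmful alone stays harmful when the other is added.

That assumption fails in duodenal co-cultures with low apical oxygen. There, H(4, 0) is poor, with most cells dead within a day. H(0, n) is also poor, with the barrier broken. Yet H(4, n) is good. The rig's cells and community will not necessarily repeat this pattern, but one exception is enough to show that the combined value cannot be deduced from the separate ones. It has to be measured, and the procedure follows from that.

First, we need the candidate, H(4, n), and its reference, H(0, 0). Adding H(4, 0) and H(0, n) shows what each ingredient does, although neither appears in the requirement and so neither can veto the dose. Four conditions in triplicate make twelve wells on one plate, with bile and bacteria dispensed together in the combined wells.

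Second, H depends on oxygen, since 4 mM bile alone is harmless in air. The plate must therefore run under the final gas supply.

Third, health means both living cells and a tight barrier, and a dead layer can appear intact. Alongside the resistance trace, we take live/dead staining and Lucifer Yellow permeability at 24 hours, repeating them at the endpoint if the screen is ever lengthened.

Fourth, protection depends on dose, and submerged cultures fail at 12 mM even with bacteria. If the candidate fails, we first search nearby, holding n fixed, trying c = 0, 2, 4 and 8 mM, and taking the passing value nearest 4.

We therefore replace the two separate scans with the twelve-well layout, and set the rig to 4 mM if H(4, n) matches H(0, 0).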